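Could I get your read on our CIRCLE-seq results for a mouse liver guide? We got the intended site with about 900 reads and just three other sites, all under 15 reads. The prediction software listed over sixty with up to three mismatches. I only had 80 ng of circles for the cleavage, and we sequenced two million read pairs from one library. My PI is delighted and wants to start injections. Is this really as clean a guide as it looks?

It may be a good guide, but I wouldn't inject on this result alone. Many predicted sites never cut, so that gap isn't alarming. However, 80 ng is below the usual 125 to 250 ng, and one shallow library can miss weaker sites. Those 900 reads may also represent far fewer original molecules, so resequencing alone may add little.

I'd do three things first:

- Make two independent libraries from the strain you'll inject, each with full input and 4 to 5 million read pairs. If sonicated DNA left you short of circles, try enzymatic fragmentation, which may yield considerably more. Include a no-nuclease control and, ideally, a known promiscuous guide to demonstrate sensitivity.
- Check that your analysis allows six mismatches and bulges, and see whether the three hits fall in exons or cancer genes.
- Design amplicons for those three, any new hits and the top 10 to 20 predictions.

If both repeats give the same short list with strong on-target signal, go ahead. If you can't make more circles, edit mouse cells and sequence the amplicon panel, or offer your PI a pilot of three to five mice plus controls. Sequence liver DNA at 10,000 reads or more per site, after about a week for lipid nanoparticles or four weeks for AAV. Be more cautious with AAV, since prolonged Cas9 expression lets weak sites accumulate edits.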